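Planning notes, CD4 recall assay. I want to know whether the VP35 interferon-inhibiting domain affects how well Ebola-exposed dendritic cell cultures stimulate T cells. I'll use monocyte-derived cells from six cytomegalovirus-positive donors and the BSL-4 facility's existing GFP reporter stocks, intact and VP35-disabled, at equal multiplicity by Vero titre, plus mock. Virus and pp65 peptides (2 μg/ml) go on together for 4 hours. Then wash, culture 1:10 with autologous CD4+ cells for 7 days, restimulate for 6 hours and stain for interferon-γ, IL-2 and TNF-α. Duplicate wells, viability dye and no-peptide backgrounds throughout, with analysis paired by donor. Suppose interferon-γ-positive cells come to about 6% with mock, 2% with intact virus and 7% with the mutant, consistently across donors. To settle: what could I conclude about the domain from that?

The obvious reading is that intact virus cuts the recall response to about a third of mock, and that this loss depends on the VP35 interferon-inhibiting domain. Each donor serves as their own control, and the peptide dose and handling are shared, so a consistent gap of this size is convincing.

Could the mutant just be infecting fewer cells? Vero cells make no type I interferon, so equal Vero titres need not give equal infection in dendritic cells over the following days. The mutant should induce interferon and may well be restricted, while the intact virus keeps replicating.

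For that to undo the conclusion, though, the difference in infection would have to come from something other than the domain. The input of infectious virus is matched, and both viruses enter using the same glycoprotein, so there is little reason to expect a large difference in initial entry. Later restriction of the mutant would be a consequence of disabling the domain. It would therefore be one of the routes by which the domain affects the culture, and my question is about exposed cultures as a whole. It would matter for a claim that each infected cell is suppressed more strongly at the same viral load, which this comparison does not test. GFP and viability in the dendritic cells would help describe the route, but the culture-level result does not depend on them.

The reading holds. I could conclude that Ebola exposure impairs the ability of these cultures to support a pp65-specific CD4 interferon-γ response, and that the impairment requires a functional VP35 interferon-inhibiting domain, whether it acts through maturation, viral growth or cell survival. I would describe the mutant as restoring the response to about mock level, since 7% against 6% is too small a gap to call enhancement without the paired statistics.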